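Uracil differs from thymine by a single methyl group. Exchanging them in DNA should reveal whether a bound protein uses that group, but binding can stay almost as tight even when it does, probably because the partners settle into another favourable arrangement.

Feeding activated dendritic cells galactose in place of glucose should likewise reveal whether their growth regulator mTORC1 needs glucose. It stays on, misleadingly, because respiration replaces the lost energy. In each case, the system appears to reach its old result by new means.

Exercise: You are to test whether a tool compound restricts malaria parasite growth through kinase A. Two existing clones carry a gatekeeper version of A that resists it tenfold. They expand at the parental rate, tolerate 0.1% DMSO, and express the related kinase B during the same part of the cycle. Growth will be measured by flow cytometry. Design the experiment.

Solution: One part has been changed, and only the end product is counted. Wherever a replacement route exists, that count understates the change. Here the gatekeeper edit matches the base or sugar swap, and B may stand in as respiration does. A resistant enzyme can be half as active in normally growing cells, probably thanks to such a backup. The added difficulty is that the compound may also inhibit B, removing or inverting the resistance and making A seem irrelevant. The design must therefore separate the two kinases.

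Begin by comparing mutant and wild-type A on a separate substrate, without inhibitor and correcting for enzyme amount. Then obtain full curves for the parent and both clones with the tool compound, a selective B inhibitor, a B-sparing inhibitor of A that the mutant resists, and an unrelated drug. Divide mutant by parental EC50. A ratio below one for the B inhibitor, but not for the last two compounds, supports compensation.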